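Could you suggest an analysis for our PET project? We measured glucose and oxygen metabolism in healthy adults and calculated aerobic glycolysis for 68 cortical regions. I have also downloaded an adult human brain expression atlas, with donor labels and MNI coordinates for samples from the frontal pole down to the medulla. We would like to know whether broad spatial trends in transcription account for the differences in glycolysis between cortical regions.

Your target is cortical, but the gradients should be learned from the whole atlas, medulla included. Trimming it to match your PET coverage leaves comparatively uniform tissue and discards contrasts that help reveal brain-wide expression axes. Those axes can explain cortical glycolysis better than ones learned within cortex.

First, remove donor effects with all structures pooled, so that differences between structures survive.

Next, run partial least squares from centered expression to standardized (|x|, y, z). Taking |x| pools the hemispheres. Select the component count, probably three, by repeated tenfold cross-validation on 70% of samples. Test on the remainder and on held-out donors, then refit on everything.

Now take the cortical samples' expression scores, spread them over the surface by distance weighting, and average them in your 68 regions. Fit glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, where each T is a regional score.

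Finally, run spin tests and a coordinates-only baseline. The whole-brain advantage has limited support so far, so repeat with cortex-only training and bootstrap the difference in R².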